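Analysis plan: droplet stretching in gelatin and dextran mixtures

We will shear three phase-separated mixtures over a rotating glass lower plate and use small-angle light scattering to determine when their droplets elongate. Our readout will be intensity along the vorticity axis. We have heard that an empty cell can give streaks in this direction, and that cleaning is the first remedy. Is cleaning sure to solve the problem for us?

No, although it is worth trying first. The fixture or optical path alone can create streaks resembling those of stretched droplets. Washing may help if dirt is responsible, but would leave a scratch or stress in the glass untouched. The streaks can also vanish and return as the plate rotates, so one clear image after washing cannot establish success.

We will therefore image the empty cell around an entire revolution, with the beam position, polarizers, exposure and gain intended for the mixtures. If streaks show, we will clean the optics, repeat the revolution and rerun one mixture to see whether its pattern changes. We may also try acquiring only at a clear plate position.

For any remaining artifact, we will exclude the sectors it occupies in the blanks, using identical sectors and scattering vectors for all three mixtures. We will list the excluded angles, since droplet scattering there is lost too.

If those sectors cover our readout, we will report it as unmeasurable. We will assign elongation when every blank is clear and the streak survives cleaning and reloading and follows shear reproducibly.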